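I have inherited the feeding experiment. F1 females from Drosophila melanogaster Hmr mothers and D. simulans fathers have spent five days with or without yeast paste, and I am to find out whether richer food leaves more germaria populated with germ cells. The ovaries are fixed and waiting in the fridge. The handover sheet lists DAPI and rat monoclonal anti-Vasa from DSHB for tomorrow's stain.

Before using these samples, I must find a Vasa antibody that labels germaria in both pure melanogaster and pure simulans, then score both diets with it. The listed monoclonal sees only the melanogaster protein, whereas hybrid germ cells can show only simulans Vasa until after stage 3. Populated germaria could therefore look vacant on either food, hiding any benefit of yeast. Glowing older chambers would not rule this out, since melanogaster Vasa appears later. That timing has had little testing, so I will add the monoclonal in another channel and count what it misses.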